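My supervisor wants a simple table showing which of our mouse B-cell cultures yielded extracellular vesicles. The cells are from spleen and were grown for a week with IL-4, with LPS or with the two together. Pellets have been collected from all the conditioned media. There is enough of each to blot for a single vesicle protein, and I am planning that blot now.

A rushed table could say that IL-4 cultures yielded no vesicles, when all it really recorded was my choice of antibody. With CD81, I would expect convincing bands only in the two LPS groups. With CD63, only the combined treatment would look strong. Stimulation alters the detectable tetraspanins, and CD9 is the one that remains dependable with IL-4 by itself as well as in the other conditions.

I will therefore score every pellet on CD9, after confirming it on pilot material from each treatment, since this expectation comes from a small body of qualitative work. The gel needs about 10 µg per sample under non-reducing conditions, a lysate lane and cell-free medium spun the same way. I will verify loading by Ponceau, then probe below 50 kDa for CD9 and above it for calnexin.

I will enter a pass where CD9 stands out from the medium lane and calnexin is confined to lysate. Any blank gets checked against a CD9-positive sample. The table will say "CD9 detected" and make no claim that the other markers are absent.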